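A counter-screen in RNA interference is meant to weed out hits that merely reduce reporter expression. Each hit is compared with a non-targeting RNA. That control can reduce expression itself, however, possibly by silencing a partly matching host gene, and hits with the same fault then pass inspection.

Splicing reporters likewise rely on a neutral insert, against which other short sequences are judged. If it contains an overlooked regulatory motif, it can suppress a splice site, and true suppressors will score as inactive. Both methods fail because a control trusted to do nothing does what the test is looking for.

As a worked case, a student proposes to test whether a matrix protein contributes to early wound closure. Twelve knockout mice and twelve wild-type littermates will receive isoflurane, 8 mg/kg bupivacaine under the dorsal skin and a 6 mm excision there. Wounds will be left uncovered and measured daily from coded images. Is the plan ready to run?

The only reference group receives an intervention whose neutrality is assumed. Should it act in the same direction as the tested change, the contrast will shrink, however many replicates are used. The injected wild types stand where the control RNA and insert stood, and delayed healing in them could make a useful protein seem unnecessary.

The plan needs amending. Local bupivacaine can slow early closure for days and eliminate a true genotype difference. Giving it to both groups is no protection, and the final closure day may not move. Since laboratories' findings conflict, the student should measure the effect directly.

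Both genotypes should be randomised concurrently to drug or saline, with alternative analgesia approved by veterinary staff for all arms. For each mouse, normalise wound area to day 0 and calculate the area under the curve through day 5. Estimate the genotype difference with saline minus that with drug, with its confidence interval. Overlap under bupivacaine alone leaves the gene's contribution undecided.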